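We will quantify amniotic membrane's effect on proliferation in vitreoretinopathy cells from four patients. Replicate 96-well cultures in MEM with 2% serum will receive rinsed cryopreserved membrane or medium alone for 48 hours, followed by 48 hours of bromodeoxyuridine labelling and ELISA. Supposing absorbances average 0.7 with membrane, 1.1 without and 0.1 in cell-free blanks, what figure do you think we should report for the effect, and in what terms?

Subtracting the blank leaves 0.6 with membrane and 1.0 without, a ratio of 0.60. What that means depends on what the cells experience over those four days.

A treated cell first meets whatever diffuses from the thawed tissue, so I would consider whether it is being poisoned, since a dead or detached cell also contributes no signal. To explain the whole difference, roughly 40% of the cells that would have been labelled must be lost. Rinsing should remove most of the cryoprotectant, however, and cryopreserved amnion is well tolerated enough to serve as a substrate for growing cells. Killing on that scale is unlikely. A viability stain in parallel wells would be useful support if you want to call the effect non-toxic, but it would not alter the measured figure.

The cell then spends two days in low serum before the label arrives, and might become quiescent through starvation or crowding. Both groups receive the same medium, though, and a control signal well above the blank is consistent with plenty of cells still entering S phase. Any cell that replicates its DNA during the next 48 hours keeps the label even if it subsequently stops. The reading therefore sums DNA synthesis over that window, reflecting both how many cells were present and how many cycled, and cannot be converted directly into a division rate.

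I would report that amniotic membrane reduced blank-corrected bromodeoxyuridine incorporation by 40%, to 60% of the medium-only control, measured over hours 48 to 96. Avoid the 36% obtained from uncorrected absorbances. Calculate the ratio for each patient and give the mean and interval across the four. It is reasonable to describe this as reduced proliferation in vitro, as measured by DNA synthesis per well.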